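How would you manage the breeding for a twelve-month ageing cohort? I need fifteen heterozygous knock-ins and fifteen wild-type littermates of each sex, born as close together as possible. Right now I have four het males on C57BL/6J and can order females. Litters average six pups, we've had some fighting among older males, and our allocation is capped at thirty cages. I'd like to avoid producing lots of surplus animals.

I'd cross your four het males to sixteen wild-type C57BL/6J females, ordered to be eight to ten weeks old at mating. Each sex and genotype combination is a quarter of the pups, so sixty is the theoretical minimum. About fourteen litters, or 84 pups, gives roughly an 80% chance of filling all four groups, assuming normal transmission.

- Acclimatise the females for two weeks, and add soiled male bedding three days before mating. Give each male two females for a week, then two more, checking plugs and promptly remating those that aren't pregnant. Most births should fall within three weeks.
- House pregnant females in pairs or singly. Even singly, breeding takes only twenty cages.
- Genotype at about two weeks, and retire dams at weaning to free space.
- Wean into groups of four or five with mixed genotypes, keeping sixteen or seventeen per group against losses. That needs about sixteen cages, leaving room for separations.
- Group males at weaning and never remix them. Transfer used nesting material at cage changes, and keep them in threes if fighting has been serious.

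If surplus matters more than synchrony, start with twelve females and top up only if needed, accepting a second batch about six weeks younger. Spare hets can become your next breeders, and other extras can supply pilot tissue.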